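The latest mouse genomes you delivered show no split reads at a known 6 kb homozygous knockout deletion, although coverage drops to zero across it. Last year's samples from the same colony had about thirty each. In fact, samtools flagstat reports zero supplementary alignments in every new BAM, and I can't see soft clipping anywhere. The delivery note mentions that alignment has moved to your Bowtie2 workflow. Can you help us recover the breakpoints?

Yes, the breakpoints should be recoverable without resequencing. Bowtie2 defaults to end-to-end alignment, which does no soft clipping, and it doesn't produce supplementary alignments. Your junction reads were most likely left unmapped or forced into poor alignments, while the zero coverage shows the deletion is still there.

The fix is for us to realign the FASTQs with BWA-MEM or BWA-MEM2 at default settings, using last year's reference, then sort, mark duplicates and index. Bowtie2's --local option restores clipping but still won't give split alignments. If you'd like to start from the BAMs, run samtools collate followed by samtools fastq, first checking in flagstat that unmapped reads were retained. If they weren't, use the original FASTQs.

Try one sample first. At similar depth, you should again see about thirty split reads in IGV, and Manta or Delly should give the breakpoints, give or take any microhomology. For a quicker check, search the new FASTQs for 30 bases centered on last year's junction, in both orientations. If neither approach finds it, PCR with primers about 200 bp outside the gap and Sanger sequencing will settle it.

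Please send us the sample IDs so we can realign the whole delivery, and request BWA-MEM on future orders. Any other structural variant calls from these BAMs should be rerun too.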